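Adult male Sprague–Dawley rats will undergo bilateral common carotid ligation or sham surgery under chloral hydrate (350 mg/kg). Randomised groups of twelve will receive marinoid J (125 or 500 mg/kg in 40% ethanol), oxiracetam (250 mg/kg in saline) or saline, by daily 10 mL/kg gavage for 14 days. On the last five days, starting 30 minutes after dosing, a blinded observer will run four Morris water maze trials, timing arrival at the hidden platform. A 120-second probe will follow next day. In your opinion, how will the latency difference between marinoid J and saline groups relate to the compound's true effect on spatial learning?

I'll start with what goes down the gavage tube. Marinoid J arrives in 10 mL/kg of 40% ethanol, which, taken by volume, is 4 mL/kg of ethanol, or about 3.2 g/kg. The saline and oxiracetam groups receive none. That ethanol passes from gut to blood to brain, and after 30 minutes I would roughly expect 100–250 mg/dL in blood, depending on stomach contents. Clearance takes hours, so all four trials fall within the intoxication.

Is that enough to matter? Around 1.5–2 g/kg can already impair spatial learning in rats, and this dose also brings sedation, poor coordination and cooling. Nine earlier days of dosing will produce some tolerance, but I would not expect it to abolish those effects. The ethanol penalty could readily match or exceed any benefit from the compound.

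Next, learning has to become a swim, and latency is path length divided by speed. Could the surgery or compound change speed? A 20% slowing would lengthen latency by 25%, but ligated rats generally swim adequately, and surgery is shared by the ligated treatment and saline groups. I have no particular reason to suspect a motor effect of marinoid J itself. The evident source of motor impairment is again the ethanol. Path length would help separate out speed, but would leave the impaired learning in the result. Even a sober probe next day would test a memory formed while intoxicated.

I expect the latency difference to understate any true benefit, and quite possibly reverse it, with marinoid J rats taking longer than saline rats. The comparison measures compound plus ethanol against neither. I would reformulate in something like 0.5% carboxymethylcellulose, give that vehicle to every group, and record path length and speed. If ethanol is unavoidable, I would add a ligated ethanol-only control and dose after each day's trials.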